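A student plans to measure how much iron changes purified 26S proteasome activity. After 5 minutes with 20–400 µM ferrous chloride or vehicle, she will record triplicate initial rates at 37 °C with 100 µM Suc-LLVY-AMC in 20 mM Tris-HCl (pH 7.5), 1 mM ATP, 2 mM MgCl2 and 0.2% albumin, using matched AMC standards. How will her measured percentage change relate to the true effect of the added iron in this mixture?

If her answer came out wrong despite good controls, the likeliest culprit would be iron changing the fluorescence per molecule of AMC. Ferrous iron oxidises in air at pH 7.5, and the ferric products absorb near-ultraviolet excitation light. At 400 µM, this could remove tens of percent of the signal and resemble inhibition. However, standards matched for iron and buffer suffer the same loss and correct it. What they could miss is a difference in the age of the mixtures, so she should give them the same incubation and read them alongside the reactions. Any remaining drift over a short initial rate should be modest.

Oxidation and binding to ATP and albumin also mean that free ferrous iron will be well below the amount added. That would matter for an inhibition constant for free Fe²⁺, but her question concerns added iron in this mixture, so this chemistry is part of the effect being measured.

Finally, iron oxidation and hydrolysis release acid. The top dose would yield roughly 0.8 mM protons, shifting 20 mM Tris by about 0.1 pH unit or less. That is too little to explain a substantial activity change, provided any acid in the stock is matched in the vehicle.

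Her percentage change, calculated from rates converted with the corresponding standards, should therefore closely match the true effect. She should report it as the change in chymotrypsin-like peptidase activity at each nominal concentration of added ferrous chloride under these conditions.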